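Dear colleague,

It is easy to mistake a long segment of rat lymph vessel for one that cannot sense flow. A modest pressure gradient usually slows contractions in short segments, but seldom in long ones. Their greater resistance probably leaves too little drag on the wall to trigger the response.

Embryonic neurons invite a similar mistake. Stripes of a guidance protein, at a dose that repels one population, leave another evenly scattered, yet those cells gather on stripes five times stronger. In both cases, a stimulus sufficient for one responder makes another look incapable.

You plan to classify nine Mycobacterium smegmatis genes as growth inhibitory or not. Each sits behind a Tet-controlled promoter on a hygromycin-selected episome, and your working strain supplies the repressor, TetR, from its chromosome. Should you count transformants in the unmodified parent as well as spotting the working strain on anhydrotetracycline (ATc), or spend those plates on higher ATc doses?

The second option lets one means of stimulation judge all nine genes, and anything with a threshold beyond its reach will look inert. Induced protein is your pressure gradient or stripe dose, and a gene needing more would be filed as harmless.

Unlike the stripes, though, your assay may not improve with a bigger dose. ATc does not necessarily lift repression fully, and inhibitors can be missed even with 200 ng/mL or less TetR.

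So take the first option. Electroporate equal amounts of every plasmid into both strains, including empty vector and a known inhibitor. Without TetR, expect inhibitors to give at least a thousandfold fewer colonies than empty vector, while others may drop about tenfold. Normal yields in the uninduced working strain exclude poor DNA. Call a gene inhibitory if either test is reproducibly positive.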